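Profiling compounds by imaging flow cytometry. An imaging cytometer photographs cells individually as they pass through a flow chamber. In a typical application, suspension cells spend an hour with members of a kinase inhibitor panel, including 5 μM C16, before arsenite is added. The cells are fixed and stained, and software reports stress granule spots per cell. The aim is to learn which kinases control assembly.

Most people would first rank compounds by spot count and assign each hit to its advertised target. C16 shows why this fails. It inhibits PKR, whereas arsenite acts largely through HRI, yet this exposure can leave almost no granules and no reduction in phospho-eIF2α. Like actinomycin D, it redistributes nuclear HuR and TIA-1 to the cytoplasm, possibly supplying enough protein to keep released mRNA dissolved.

The essential measurement is therefore localization. Include HuR and DNA stains, define nuclear and cytoplasmic masks, and compute mean nuclear HuR over mean cytoplasmic HuR for every cell. Do this for compound alone and compound plus stress, flagging values below vehicle. Then work through the flagged hits.

1. Quantify endogenous YB-1 as total spot area × (mean spot intensity − adjacent cytoplasmic intensity). HuR and TIA-1 have shifting backgrounds, and extra YB-1 suppresses granules.
2. Titrate dose and preincubation time, graphing granule signal against the HuR ratio. Seek target inhibition without relocation, or deplete the kinase genetically.
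3. Assay phospho-eIF2α. Its persistence locates the block downstream of that signal or alongside it.
4. Substitute puromycin (2.5 μg/ml) plus VER-155008 (10 μM) for arsenite, then withdraw only the test compound. With C16, expect granules and nuclear HuR to recover in about an hour.
5. Examine nuclear dependence by microscopy in adherent cells. Apply 1 μM cytochalasin D for an hour, spin coverslips inverted at 8,000 × g and 34°C for 25 minutes, wash, and rest them for an hour before treatment. Enucleated and intact cells both normally make granules, but actinomycin D blocks only the intact ones. The equivalent is not established for C16.

The supporting evidence is correlative, comes from a single line and leaves lower C16 doses unresolved. An unchanged ratio also does not validate a hit, since polysome-trapping drugs such as cycloheximide suppress granules another way.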